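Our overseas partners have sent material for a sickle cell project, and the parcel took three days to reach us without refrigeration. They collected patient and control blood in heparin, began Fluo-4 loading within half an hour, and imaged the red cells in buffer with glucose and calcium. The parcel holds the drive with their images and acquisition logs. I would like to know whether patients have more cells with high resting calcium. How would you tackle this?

Most people would set a brightness threshold from the controls and count the cells above it, and that is the right approach here.

Three warm days matter when the blood itself makes the journey. Cells then use up glucose and become leaky to calcium, which raises the resting signal. Your partners measured fresh cells and shipped only files, so the delay cannot have affected the readings.

Use the logs to confirm matching dye loading and exposure. Outline the cells, subtract local background and apply one threshold rule to everyone. For each donor, divide the number of bright cells by the total measured. Compare those fractions between groups, treating donors as the replicates, and show the full distributions too. Describe the result as relative fluorescence. No transport correction or repeat collection is needed.

If your partners later send blood, start with citrate-phosphate-dextrose-adenine tubes at 4°C. Reports from different labs do not fully agree, so you would first need to check stored patient and control samples against their own fresh values.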